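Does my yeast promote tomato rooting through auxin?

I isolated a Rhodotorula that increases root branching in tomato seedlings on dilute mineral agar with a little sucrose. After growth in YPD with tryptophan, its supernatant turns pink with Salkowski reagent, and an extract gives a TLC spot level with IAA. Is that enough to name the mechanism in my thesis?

Best answer: Not yet, because YPD may support production that your seedling medium does not. Trichoderma can make auxin in rich broth yet yield none detectable in dilute plant medium, where it still stimulates branching. Whether your yeast behaves similarly needs checking.

Grow it in YPD and in your mineral recipe without agar, each with and without 10 mM tryptophan, and include sterile blanks. Bring the supernatants to pH 3, extract with ethyl acetate in darkness, and concentrate. Repeat the TLC, staining with van Urk and Salkowski reagents (1:3).

A probable IAA spot must share the standard's position and colour and intensify with tryptophan. Other metabolites can travel the same distance, and other indoles react in your tube test. Then put each extract on Arabidopsis DR5::GUS seedlings for 24 hours, with solvent and IAA controls, to check for auxin activity.

If only YPD is positive, production under your tomato conditions is unsupported. Spike some medium to check recovery, and remember that trace or root-induced IAA remains possible.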